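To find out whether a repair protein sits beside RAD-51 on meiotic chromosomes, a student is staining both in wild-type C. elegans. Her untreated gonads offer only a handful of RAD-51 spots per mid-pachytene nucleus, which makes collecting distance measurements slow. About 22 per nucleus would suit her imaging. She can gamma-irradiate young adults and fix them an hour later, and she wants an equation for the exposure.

Take the slope of the equation from counted foci. Each nucleus contains an endogenous number, B, and radiation adds an approximately proportional number, so at dose D the total is F = B + kD.

Setting k to the standard 2 to 2.3 breaks per Gy assumes that every predicted break forms and carries RAD-51 at fixation. However, typical totals are about 12 foci at 10 Gy and 25 at 30 Gy. Hence k ≈ (25 − 12) / (30 − 10), or roughly 0.7, a third of the assumed value. The intercept is about 5, giving:

D ≈ (F − 5) / 0.7

For 22 foci, she needs around 24 Gy.

This empirical line should not be extended far beyond 10 to 30 Gy. It also ignores location: from 60 Gy upward, foci lose their usual enrichment on chromosome arms.

Since findings vary between laboratories, she should check both constants using 0, 10, 20, 30 and 45 Gy, with at least six gonads per dose across two biological replicates, then interpolate and confirm independently.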